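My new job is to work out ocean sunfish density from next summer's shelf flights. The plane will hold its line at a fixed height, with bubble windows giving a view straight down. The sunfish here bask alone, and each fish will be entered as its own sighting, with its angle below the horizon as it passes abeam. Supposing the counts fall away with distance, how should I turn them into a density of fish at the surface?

I should fit a detection function and use ordinary line transect estimation. I would hesitate if observers were deciding which animals or schools belonged in one record, as tuna spotters do. There, sightings can drop off with distance while the amount of fish recorded stays much the same, and the totals need examining first. But each of my records is exactly one fish. A plot of total animals would just reproduce the plot of sightings, so fewer distant sightings really does mean fewer sunfish recorded.

First, I'll make sure the lines have a random start and run across the depth contours, so that true density should be unrelated to distance from the track.

Second, I'll convert each angle to perpendicular distance using x = h / tan(θ), where h is altitude and θ is the angle below horizontal.

Third, I'll inspect the histogram for rounding and for a shortage of records under the plane. I'll trim roughly the farthest 5% and call the cutoff w.

Fourth, I'll fit half-normal and hazard-rate curves, g(x), with g(0) = 1, trying sea state and glare as covariates. I'll choose by AIC and check the fit, especially close to the line.

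Fifth, I'll obtain the average detection probability p by integrating g(x) from zero to w and dividing by w. With n fish retained and total line length L, density is D = n / (2wLp). No group size term is needed.

Sixth, I'll bootstrap whole transects, refitting the curve each time, so that the interval covers both encounter rate and detection.

Setting g(0) to one assumes that basking fish directly on the line are seen, and I'll state that beside the estimate. Submerged fish lie outside the quantity I was asked for. I'll write the protocol around distance sampling and report D as surface density.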